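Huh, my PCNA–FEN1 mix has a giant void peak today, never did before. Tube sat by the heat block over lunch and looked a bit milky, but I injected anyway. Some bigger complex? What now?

That's almost certainly heat-aggregated protein. A milky tube means particles big enough to scatter light, and even PCNA carrying three FEN1 molecules is only around 220 kDa, which should elute well after the void on a Superdex 200 or Superose 6. Scattering also inflates the UV signal, hence the giant peak.

Discard the void fractions and the remaining mix. Make it again from stocks that stayed cold, keep it on ice, and spin for 10 minutes at top speed in a cold microfuge before injecting. I'd only salvage a normal-looking complex peak from today if protein is scarce, and after checking it on a gel.

Before rerunning, compare the column pressure with its usual value, since some precipitate probably stayed on top. Wash at low flow with water, one column volume of 0.5 M NaOH if your resin allows it, then water and at least two volumes of buffer, until the pH is back to normal. If pressure stays high, change the top filter.

Should the fresh mix also give a void peak, run each protein alone to find which stock has gone off.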